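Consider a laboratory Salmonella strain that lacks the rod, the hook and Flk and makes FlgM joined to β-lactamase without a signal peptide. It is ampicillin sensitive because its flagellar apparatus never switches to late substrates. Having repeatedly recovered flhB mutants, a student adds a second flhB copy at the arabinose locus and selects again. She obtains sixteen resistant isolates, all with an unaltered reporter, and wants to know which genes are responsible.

Most people would sequence other switch regulators first. With flhB masked, however, about half the survivors may be secY (prl) mutants, whose Sec channel accepts the unchanged reporter. Delete fliP in each isolate, and sequence secY wherever resistance persists. Where resistance disappears, sequence fliQ, then fliP and fliR, because a partly defective export pore can turn on late export. Deleting fliK or restoring flk should each make such mutants sensitive. Their need for FliK does not demonstrate a structure to measure, since slowed passage probably gives FliK time to act on FlhB.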